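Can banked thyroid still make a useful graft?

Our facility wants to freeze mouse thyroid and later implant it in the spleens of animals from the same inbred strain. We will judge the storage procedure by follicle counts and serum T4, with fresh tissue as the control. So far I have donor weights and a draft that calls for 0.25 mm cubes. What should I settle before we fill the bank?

Best answer: Raise the fragment size to about 0.7 mm before you freeze anything. Very finely cut thyroid can disappear from the spleen even when fresh, so you could lose both groups and learn nothing about storage. Tiny cubes shorten the distance oxygen travels, but the spleen reperfuses a graft in a couple of days. Sparing the follicles and their small vessels is probably worth more.

Give each recipient 1.5 mg, suspended in 75–100 µL of 0.75% hyaluronic acid, through a 20G needle. The pieces are slightly wider than the lumen and will compress on the way through, so leave them whole. Treat 0.7 mm as a practical ceiling for this thin organ, and fall back to 0.5 mm with a 23G needle if you see bleeding.

Frozen grafts can lag at one month and catch up by about four, so schedule both readouts. Support for these sizes is slim, and labs disagree. Before committing the bank, test a few sizes of your own thawed tissue at matched mass and count intact, colloid-filled follicles.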